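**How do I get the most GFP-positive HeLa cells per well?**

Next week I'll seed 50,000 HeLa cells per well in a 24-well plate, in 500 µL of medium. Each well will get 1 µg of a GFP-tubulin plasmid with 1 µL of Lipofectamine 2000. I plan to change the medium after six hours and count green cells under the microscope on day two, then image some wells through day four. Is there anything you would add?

**Best answer**

I would add Q-VD-OPh, a pan-caspase inhibitor. Under conditions like yours, lipofection can kill over half the cells by day two, with caspase-dependent apoptosis responsible for much of the loss. You can easily overlook it when you only inspect what remains attached. Q-VD-OPh stops most of this apoptosis and can bring the fraction you count as green to about three times its usual level.

1. Dissolve the inhibitor in DMSO at 50 mM.
2. Twenty minutes before transfecting, bring the growth medium to 100 µM. Stock volume is final concentration × well volume ÷ stock concentration, so each of your wells takes 1 µL. That leaves 0.2% DMSO.
3. Set aside control wells to be transfected with the same DMSO but no inhibitor, and leave some others untransfected.
4. Add your complexes as planned.
5. Put 100 µM inhibitor in the medium for your six-hour change as well. Take particular care over this, because it should be present for the whole 48 hours.
6. On day two, do your microscope count. From spare wells of each condition, combine the floating cells with the trypsinized ones and measure dye exclusion and fluorescence. The number of useful cells is the total multiplied by the fraction alive and by the fraction of live cells that are green.
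7. Wash the wells you are keeping twice and return them to normal medium. The benefit persists at least through your day-four imaging.

More green cells won't prove that more DNA got in, since cells that took it up may just be surviving. Rescued cells may also still be stressed, so be careful with any signaling conclusions, and skip the inhibitor in experiments on apoptosis or other caspase-dependent events. For getting plenty of cells with labeled tubulin, use it from your first plate.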